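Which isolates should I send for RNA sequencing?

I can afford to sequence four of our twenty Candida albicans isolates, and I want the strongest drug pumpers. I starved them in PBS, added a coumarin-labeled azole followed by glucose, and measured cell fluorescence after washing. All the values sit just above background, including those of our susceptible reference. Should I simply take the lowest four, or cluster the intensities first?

Uniformly dim readings arise when a coumarin azole is loaded under rhodamine conditions. In PBS, even with glucose, susceptible cells can stay unstained, so your lowest four may be noise. Growth seems necessary, though that is unproven.

Repeat before choosing. Grow 1:50 dilutions of overnight cultures in YPAD for two hours at 30 °C, then add 1 µM probe directly. Wash and image two hours later, since lengthy drug exposure can inflate uptake, probably through leaky membranes. Once your reference stains, shortlist the isolates that remain dark and confirm their efflux with rhodamine.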